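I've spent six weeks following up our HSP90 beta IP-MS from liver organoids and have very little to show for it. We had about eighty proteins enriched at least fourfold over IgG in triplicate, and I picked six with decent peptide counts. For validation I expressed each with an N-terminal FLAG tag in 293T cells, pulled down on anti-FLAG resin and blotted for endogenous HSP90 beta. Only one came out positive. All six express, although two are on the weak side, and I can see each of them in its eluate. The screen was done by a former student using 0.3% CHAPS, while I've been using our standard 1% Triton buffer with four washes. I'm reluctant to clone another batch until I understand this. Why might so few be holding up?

I'd suspect the buffer first. HSP90 complexes are labile, and many that survive CHAPS fall apart in 1% Triton. You also reversed the pulldown, added a tag and changed cell type, so these negatives don't yet disprove the screen.

Hold off cloning. Test your positive and two well-expressed negatives in Triton versus the student's exact protocol, with and without 20 mM sodium molybdate to stabilize client complexes. Use fresh lysate and quick, cold washes, with FLAG-GFP as a negative control.

If CHAPS doesn't rescue them, repeat the original organoid IP and blot for endogenous candidates, adding a second HSP90 beta antibody and probing CDC37 as a positive control. Recovery with both antibodies points to the tag or 293T cells, so try C-terminal tags or HepG2. Recovery with only the original suggests cross-reactivity. Either antibody could also capture HSP90 alpha and its partners despite looking specific on Westerns, so check the screen for alpha-unique peptides and blot your FLAG eluates for alpha.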